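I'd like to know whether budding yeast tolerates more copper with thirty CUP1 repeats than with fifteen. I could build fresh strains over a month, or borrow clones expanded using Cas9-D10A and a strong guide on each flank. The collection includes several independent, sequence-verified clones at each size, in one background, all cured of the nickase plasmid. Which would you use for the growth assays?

The full-strength treatment on both sides catches my eye, because extra force can be counterproductive. Spinning blood too hard, for instance, nudges a plasma lipid reading back up, possibly by squeezing it from red cells. Likewise, two strong nicks can add repeats more slowly than a strong nick with a milder partner, for reasons still unsettled.

That may well have happened in this collection. But it matters only if you are measuring expansion speed or still need to reach a copy number. Both your sizes already exist, and the nicking has stopped. Reaching thirty copies slowly doesn't make them fewer than thirty.

Borrow the clones. Grow both groups across the same copper concentrations, treat independent clones as your replicates, and compare their tolerance.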